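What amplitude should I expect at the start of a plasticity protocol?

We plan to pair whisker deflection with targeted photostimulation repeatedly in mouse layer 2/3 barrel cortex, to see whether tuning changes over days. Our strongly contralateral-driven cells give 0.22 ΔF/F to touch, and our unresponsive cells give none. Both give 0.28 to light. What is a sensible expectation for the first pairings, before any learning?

Expect about 0.50 in the driven cells and 0.18 in the unresponsive ones. Neurons that touch drives well reach roughly the sum of their two responses, so deduct nothing from them for inhibition. Subtract about 0.1 ΔF/F only for untuned or ipsilateral-preferring neurons. If you lowered everyone's expectation, ordinary summation in the driven cells could look like immediate potentiation. The deduction is not widely validated, so measure it for each class beforehand as light plus touch minus combined, using a short interleaved block that includes blanks.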